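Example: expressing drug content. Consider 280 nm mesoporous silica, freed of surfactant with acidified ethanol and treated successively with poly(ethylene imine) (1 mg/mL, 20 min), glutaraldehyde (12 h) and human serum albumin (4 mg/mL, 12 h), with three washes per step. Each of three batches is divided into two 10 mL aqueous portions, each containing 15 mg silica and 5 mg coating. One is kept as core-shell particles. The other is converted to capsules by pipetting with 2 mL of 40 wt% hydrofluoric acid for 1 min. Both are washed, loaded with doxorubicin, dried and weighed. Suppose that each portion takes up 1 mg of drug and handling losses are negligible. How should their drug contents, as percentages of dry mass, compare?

Drug content is the mass of drug divided by the total dry mass of the loaded carrier. The core-shell portion contains 15 mg of silica, 5 mg of coating and 1 mg of drug, giving 1/21, or 4.8%. Removing the silica leaves 5 mg of coating and 1 mg of drug, giving 1/6, or 16.7%, for the capsules.

The second figure assumes that the silica has gone. Could a one-minute etch through cross-linked protein leave enough behind to matter? If a fifth survived, for example, the content would fall to 1/9, or about 11%. For that to happen, the acid would have to run short, fail to reach the core or react too slowly.

The 15 mg of silica is 0.25 mmol and consumes about 1.5 mmol of HF, at six HF per silicon. Two millilitres of 40 wt% acid supplies roughly 45 mmol, a thirtyfold excess, at nearly 4 M after dilution. Access is easy because the coating is a thin, hydrated network, and HF is a tiny molecule. Even if it diffused a thousand times more slowly than in water, it would cross the particle in well under a second. Finally, acid of this strength etches even dense silica at roughly tens of nanometres per minute. Here it enters the pores and attacks walls only a few nanometres thick, so they should dissolve within seconds. The soluble fluorosilicate is then washed away. One minute is ample.

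The original calculation therefore holds: **about 16.7% for the capsules and 4.8% for the core-shell particles, a 3.5-fold difference.** Both portions carry the same 1 mg of doxorubicin, and the capsules have the higher percentage because the carrier weighs a quarter as much.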